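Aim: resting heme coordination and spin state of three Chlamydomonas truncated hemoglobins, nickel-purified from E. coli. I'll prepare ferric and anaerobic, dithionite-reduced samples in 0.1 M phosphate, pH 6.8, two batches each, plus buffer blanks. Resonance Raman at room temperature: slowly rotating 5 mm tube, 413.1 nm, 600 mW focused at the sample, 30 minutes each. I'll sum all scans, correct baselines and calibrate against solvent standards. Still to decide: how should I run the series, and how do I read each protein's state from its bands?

Light at 413.1 nm enhances heme vibrations because it falls within the Soret band, so it is also strongly absorbed. A few milliwatts usually suffice, and 600 mW is roughly a hundred times that. Slow rotation keeps returning the same solution to the focus, so over 30 minutes I should expect heating, photoreduction and bleaching. Summing would hide these changes, and both batches could agree while describing damaged protein.

I'll therefore start at about 1–5 mW, spin rapidly and save short scans separately. I'll sum them only if early and late scans match, halving the power leaves band ratios unchanged, and absorption spectra agree before and after. Reduced samples stay sealed.

For those spectra, ν4 gives the oxidation state: about 1370–1376 cm⁻¹ for ferric and 1355–1362 for ferrous. Ferric ν3 lies near 1480 for six-coordinate high spin, 1490 for five-coordinate high spin and 1505 for six-coordinate low spin. Ferrous ν3 lies near 1470 for five-coordinate high spin and 1493 for six-coordinate low spin. Two ν3 bands indicate a mixture.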